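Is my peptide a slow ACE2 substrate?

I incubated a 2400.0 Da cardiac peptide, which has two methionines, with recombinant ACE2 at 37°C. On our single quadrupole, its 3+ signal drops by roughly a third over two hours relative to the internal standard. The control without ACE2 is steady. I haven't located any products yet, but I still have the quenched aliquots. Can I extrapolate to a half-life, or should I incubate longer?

Best answer: Two methionines and a loss with no identified products make me want to check for oxidation. An oxidized chain is still uncleaved, yet it vanishes from your channel. Such forms can reach almost half the peptide on this timescale, enough to explain your entire decline. The steady control doesn't settle it, since oxidation may come with the enzyme preparation. That link is not well established, so examine your own digests.

Scan the earliest and latest aliquots over m/z 300–1200. Taking your mass as the average mass, the unmodified 3+ ion is at 801.0, with singly and doubly oxidized forms at 806.3 and 811.7. Reinject the series monitoring all the forms present, including peaks that elute ahead of the parent.

For each time, total the unmodified and oxidized areas, divide by the standard's area, and normalize to time zero. A declining total with accumulating fragments justifies a half-life. A level total without fragments supports resistance, provided your ACE2 cleaves angiotensin II alongside. If the total declines without products, check response differences, adsorption and other modifications.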